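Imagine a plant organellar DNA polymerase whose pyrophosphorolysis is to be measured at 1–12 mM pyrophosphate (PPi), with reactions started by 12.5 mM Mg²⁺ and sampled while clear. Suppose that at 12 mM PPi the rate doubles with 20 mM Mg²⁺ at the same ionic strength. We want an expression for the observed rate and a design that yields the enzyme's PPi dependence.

Each time course supplies a rate k that can depend on both Mg-PPi, S, and free magnesium, m. A simple model is

k = kmax × S/(K + S) × f(m),

where f describes the metal dependence. For 1:1 binding with dissociation constant Kd and total PPi P,

S = Pm/(Kd + m), and total Mg = m + S.

At fixed total magnesium, raising P therefore lowers m, changing two factors at once.

Rates can be left unscaled when extra magnesium makes no difference. T7 DNA polymerase at 4 °C even traces one uncorrected hyperbola to 12 mM PPi after a magnesium start, though that shape alone does not prove f constant. Here the rate doubles with added metal, so it plainly depends on magnesium, whatever the mechanism. The conventional control of free Mg²⁺ is right.

Choose m and calculate

total Mg = m + Pm/(Kd + m).

With tight binding and m = 2 mM, 1 mM PPi needs about 3 mM total, and 12 mM needs about 14 mM. Include Mg₂PPi and nucleotide-bound metal in the final calculation. Repeat the titration at that constant free Mg²⁺, match ionic strength, sample before clouding, and fit for apparent constants.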